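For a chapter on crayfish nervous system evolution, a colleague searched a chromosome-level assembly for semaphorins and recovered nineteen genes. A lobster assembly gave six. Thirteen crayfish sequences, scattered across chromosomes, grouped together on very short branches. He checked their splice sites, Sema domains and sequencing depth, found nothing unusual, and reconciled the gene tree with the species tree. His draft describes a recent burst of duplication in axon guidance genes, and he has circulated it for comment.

The draft may be presenting the copy number of a virus as the history of a crayfish gene family. A large endogenous DNA virus can carry a semaphorin, and every insertion then receives its own gene model. Splice sites and domains occur in viral cargo too, while normal depth only supports the copies being real. Reconciliation would label them duplications either way.

The essential missing work is to identify the DNA that repeats with these thirteen genes. Begin by comparing their loci with repeat libraries and known endogenous viruses, and align the flanks against each other. If the match carries on through neighboring genes, retrieve its genomic BLASTN hits and build a consensus. Lengthen this in rounds until both ends are reached, seeking three loci in support at every position. The unit could span hundreds of kilobases, and its host-like portions must be retained.

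Annotate the result with spliced genes permitted. Viral polymerase, capsid and envelope proteins may share less than 30% identity with known ones, so add profile searches to ordinary protein searches.

Then align the consensus to the assembly, pick an identity cutoff from the distribution of matches, and record which semaphorins they enclose. Calculate element copies as summed nonoverlapping match length divided by consensus length. Count the element-host junctions, remembering telomeric repeats, and halve that number as a check. Estimates near thirteen would be a strong hint, although only each gene's position settles its assignment.

The revised chapter should list virus-borne genes separately, omit them from duplication and loss totals, and call doubtful fragments unresolved. The lobster needs the same screen, because it may carry a very different viral load. Afterward, examine the remaining genes for allelism and repeat the reconciliation.

Nobody yet knows how widespread this problem is, and decayed insertions can be hard to rebuild. Copies in ordinary crayfish sequence with no link to an element can still support his interpretation.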